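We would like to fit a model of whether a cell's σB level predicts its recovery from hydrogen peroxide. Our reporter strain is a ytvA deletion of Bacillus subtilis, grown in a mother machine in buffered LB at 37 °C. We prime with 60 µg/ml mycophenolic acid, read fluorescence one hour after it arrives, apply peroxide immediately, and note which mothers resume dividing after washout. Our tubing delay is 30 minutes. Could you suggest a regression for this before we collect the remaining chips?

Logistic regression will do, but change the priming time before collecting more. At one hour, your predictor is mostly baseline variation. Mycophenolic acid takes about 190 minutes to give half its eventual sustained signal, roughly ten times as long as CCCP. A flat regression could therefore just mean that the cells were not yet primed, and no model can repair that.

Image a peroxide-free chip every ten minutes for ten hours or more. Schedule the challenge for when (mean − baseline)/(maximum − baseline) has settled above about 0.9. Expect six to eight hours, although that estimate is extrapolated. For peroxide arriving at +450 minutes, switch your pumps at −30 and +420.

Define x as each lineage's mean from +400 to +440 minus its pre-drug baseline, checking that the average trace is level. Then fit logit(probability of recovery) = a + b × x + c × elongation rate, with a term for chip. Measure elongation and decide exclusions before peroxide arrives. Add DMSO and ΔrsbP controls, since prolonged nucleotide depletion could affect recovery independently of σB.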